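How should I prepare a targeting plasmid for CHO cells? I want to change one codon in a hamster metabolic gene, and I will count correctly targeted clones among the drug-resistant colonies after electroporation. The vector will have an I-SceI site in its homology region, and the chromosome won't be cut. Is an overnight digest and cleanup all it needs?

Start with circular donor and let the cells cut it. At HPRT in electroporated human HT1080 cells, predigestion gives about a third as many resistant colonies as co-delivering circular donor and I-SceI plasmid, with few or no targeted clones. That advantage is unproven in CHO, so check verified clones per viable cell against a digested sample. Put the site 0.5 to 1.2 kb from your codon, since nearby edits often disappear. Then electroporate 10 micrograms of uncut donor plus 12.6 to 13.3 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.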